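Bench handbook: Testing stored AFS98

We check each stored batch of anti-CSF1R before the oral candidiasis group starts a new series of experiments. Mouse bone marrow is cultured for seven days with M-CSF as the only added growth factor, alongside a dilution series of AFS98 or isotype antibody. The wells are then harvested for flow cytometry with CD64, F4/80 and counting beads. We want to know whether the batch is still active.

Scoring macrophage loss is standard, but can mislead in acutely infected tongue, where brief blockade removes CD64-high Langerin⁺ dendritic cells and largely spares macrophage-like cells. These cultures depend on M-CSF, so standard scoring applies.

1. Collect floating and adherent cells, because incomplete harvesting mimics depletion.
2. Count live CD64⁺F4/80⁺ cells against beads, because percentages can conceal a falling yield.
3. Divide by the matching isotype count to control for nonspecific effects.
4. Accept a strong, dose-dependent fall, because it shows blockade. Otherwise, retest beside a known active batch.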